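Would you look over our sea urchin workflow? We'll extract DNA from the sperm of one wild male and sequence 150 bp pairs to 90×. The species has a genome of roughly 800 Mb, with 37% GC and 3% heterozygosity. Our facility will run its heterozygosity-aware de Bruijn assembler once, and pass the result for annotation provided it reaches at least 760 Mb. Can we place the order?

With marine animals the customary fear is DNA from food and symbionts, which using sperm largely removes. I'm more troubled by a pass mark that rewards sheer quantity when every part of the input comes in two variants. Anything represented twice can then make up the total for something left out. Assemblers probably create such doubles when alleles differ too much to be merged.

Your male's haplotypes differ at about one base in thirty. An assembly could therefore clear 760 Mb easily, be declared complete, and send the annotators duplicate scraps of some genes and nothing of others.

The warning comes from nematodes, where even heterozygosity-aware software can tip into fragmentation after a slight adjustment. The product is around 50% oversized, yet lacks up to a tenth of the real genome. I can't say that urchins behave identically, so ask the facility to find out on your reads.

Have them estimate haploid size and heterozygosity from the k-mer spectrum, then assemble at several closely spaced settings and report lengths above 200 bp and above 1 kb. They should map the reads to each candidate, remove duplicates, and supply depth and SNPs per base. An expanded candidate should be too long, with both figures too low, whereas collapsed regions should show both raised. Replace the 760 Mb threshold with a requirement for good contiguity and agreement with the k-mer estimates, then order.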